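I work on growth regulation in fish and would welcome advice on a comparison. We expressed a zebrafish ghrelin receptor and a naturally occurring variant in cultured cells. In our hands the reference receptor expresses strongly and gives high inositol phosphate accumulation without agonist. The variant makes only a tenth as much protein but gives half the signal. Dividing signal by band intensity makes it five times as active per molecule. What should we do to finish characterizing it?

First lower the reference receptor to the variant's expression level and compare them there. It may give half its usual signal too. Strongly constitutive receptors can behave as though most copies are spare, probably because G protein, phospholipase C or labeled substrate becomes limiting. Dividing by band intensity then makes any poorly expressed version look more active. Your ratio is about what one would expect from simply reducing US28 tenfold, although that guide is rough and may not hold for a fish receptor.

Titrate both plasmids widely, keeping total DNA constant. Quantify protein from sister wells using diluted lysate standards and several exposures. Keep assaying below the blot's detection limit, where signaling may remain substantial.

Normalize inositol phosphate counts to total incorporated label and subtract the empty-vector value. Express both signal and protein relative to the fully expressed reference receptor, then plot the two curves together. If they overlap, abundance is enough to explain your result. If the variant lies higher at matched expression, check surface levels before claiming greater activity. Finally, vary the time in lithium chloride to see whether substrate depletion caps your strongest readings.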